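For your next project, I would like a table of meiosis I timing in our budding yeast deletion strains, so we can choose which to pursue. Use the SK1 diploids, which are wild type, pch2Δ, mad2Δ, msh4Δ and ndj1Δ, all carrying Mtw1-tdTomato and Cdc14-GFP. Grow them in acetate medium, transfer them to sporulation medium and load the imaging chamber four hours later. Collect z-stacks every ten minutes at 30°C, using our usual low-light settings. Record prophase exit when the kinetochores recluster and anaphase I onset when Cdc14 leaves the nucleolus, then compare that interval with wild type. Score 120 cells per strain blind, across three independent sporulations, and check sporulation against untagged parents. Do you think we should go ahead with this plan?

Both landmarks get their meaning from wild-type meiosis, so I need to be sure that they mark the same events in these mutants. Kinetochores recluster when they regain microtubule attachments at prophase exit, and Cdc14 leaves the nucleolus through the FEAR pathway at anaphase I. Is there an independent event in each cell against which I can test that endpoint? The Mtw1 cluster splits in two at metaphase I, so a true anaphase marker must come afterwards. Nothing in the known functions of these genes would tell me which strain breaks that order. The answer comes only from experiment, and the evidence so far is slim: in mad2Δ, Cdc14 frequently leaves the nucleolus before splitting, for reasons that remain unclear. We could therefore choose that strain for a speed it does not have. A short pilot plotting release time minus splitting time would expose this as negative values, and those cells must stay in the analysis.

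I think we should change the endpoint before making the table. I will image Rec8-GFP with Mtw1-tdTomato in every genotype and score the onset of bulk cohesin loss, checking that it coincides with poleward movement. I will also report reclustering to splitting separately from splitting to anaphase, since mad2Δ tends to lengthen the first and shorten the second. The rest can stay as planned.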